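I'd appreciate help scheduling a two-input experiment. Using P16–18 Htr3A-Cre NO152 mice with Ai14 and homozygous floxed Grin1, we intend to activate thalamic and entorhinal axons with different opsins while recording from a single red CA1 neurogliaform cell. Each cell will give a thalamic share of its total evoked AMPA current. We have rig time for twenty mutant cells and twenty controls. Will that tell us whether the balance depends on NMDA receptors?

Twenty red mutant cells will give you only around five with no synaptic NMDA current and five with reduced ratios. The other ten or so will escape, with NMDA/AMPA ratios above 1, and a genotype average could obscure a shift in balance.

Finish every recording with a classification. Block inhibition, stimulate lacunosum-moleculare electrically, and take the AMPA peak at −70 mV. Then take the NMDA peak at +50 mV in 5 μM DNQX at identical stimulus strength. Divide the second by the first and split at 1. That cutoff isn't established for either optical pathway alone, so use the electrical response. Check it against age- and lineage-matched controls, and verify that low-ratio cells have little NMDA current.

Calculate the thalamic share separately for low-ratio cells, escapers, unlabeled neurogliaform cells in mutant slices, and wild types. Escapers alone are insufficient controls because they may have partial loss. A shift confined to low-ratio cells, with the other three agreeing, would support a cell-autonomous role.

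Book time for about forty red mutant cells, plus both additional control groups.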